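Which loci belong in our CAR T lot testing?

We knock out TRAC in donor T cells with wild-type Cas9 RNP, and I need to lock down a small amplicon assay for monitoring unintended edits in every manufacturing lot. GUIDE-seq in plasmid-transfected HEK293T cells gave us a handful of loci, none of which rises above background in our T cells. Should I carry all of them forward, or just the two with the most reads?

**Accepted answer**

Don't choose yet, because either assay could pass every lot while overlooking the loci that really are edited. Plasmid delivery tends to give more off-target editing overall, but that doesn't mean its hits include the most vulnerable sites in RNP-treated T cells. Infrequent breaks can escape tagging, and chromatin, repair or delivery may reorder the sites.

Do one broad screen first. Run your guide through COSMID or a similar tool, permitting up to three mismatches across the 19 bases nearest the PAM. Merge the output with your hits, keeping even loci that looked clean in HEK293T. Deep-sequence the whole set, probably dozens of amplicons, in T cells made by your actual process, with unedited cells from the same donor defining each background. Repeat faint positives in other donors.

Build the lot assay around whatever is confirmed, and see whether high-fidelity Cas9 removes it without costing knockout or viability. Document your detection limit, and assess rearrangements separately.

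Evidence on how often such misses happen is thin, so let that screen answer for your guide.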